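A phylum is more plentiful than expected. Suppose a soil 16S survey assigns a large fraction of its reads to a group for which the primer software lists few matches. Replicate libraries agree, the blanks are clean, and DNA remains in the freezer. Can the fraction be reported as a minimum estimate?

No. Poor predicted coverage can accompany overrepresentation, as it does for Bacteroidetes relative to qPCR with 967f/1391r in forest soil at 53°C. Rescore your primers using both weighted penalties and raw mismatch counts. Which will fit your reads better? The counts are the likelier bet. Then run qPCR on the sequenced extracts, divide the group's copies by total bacterial copies, and check whether its read fraction is higher or lower beyond replicate noise. For either discrepancy, test a mock community by both methods and replace the primers that get it wrong.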